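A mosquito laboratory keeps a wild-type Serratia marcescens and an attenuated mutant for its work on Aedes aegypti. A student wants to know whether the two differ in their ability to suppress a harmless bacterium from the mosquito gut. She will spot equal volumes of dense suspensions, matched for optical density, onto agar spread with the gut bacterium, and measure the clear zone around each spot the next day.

The controls needed follow from how each number is generated.

When females drink dense S. marcescens in sugar, let S be median survival on the suspension alone and G the time gained from separate water. The gap between strains without water is S(mutant) − S(wild type). With water, it is that same quantity plus G(mutant) − G(wild type). Since G can be much larger for one strain than another, the added term need not vanish. That is why feeding assays are run under both conditions.

Here the number comes from bacteria inhibiting a lawn on agar. No mosquito drinks anything and no lifespan is measured, so G never enters. The comparison reduces to the ordinary one:

Difference = mean zone width for the wild type − mean zone width for the mutant.

The student should place both strains and a sterile medium spot on each plate, measure from the edge of each spot to the edge of its clearing, and repeat with independent cultures. She can proceed as planned and report the difference with its confidence interval.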